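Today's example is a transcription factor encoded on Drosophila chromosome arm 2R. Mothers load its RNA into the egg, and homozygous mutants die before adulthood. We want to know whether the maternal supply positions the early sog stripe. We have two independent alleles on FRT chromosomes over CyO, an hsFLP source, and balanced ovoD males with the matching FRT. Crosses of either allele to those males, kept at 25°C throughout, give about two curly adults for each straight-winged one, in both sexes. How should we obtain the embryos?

Before choosing, ask whether the mothers you need can survive. With grainyhead they cannot, because the common 2R ovoD chromosome is lethal over grh alleles, probably through an insertion in that gene. In that case you have to make clones over an FRT GFP chromosome and pick out the nonfluorescent embryos by hand.

Now look at our wings. Balancer homozygotes die, so a healthy cross leaves one-third of its adults without CyO. We have that third with both alleles. Our mutant/ovoD females are viable, and we can use ordinary ovoD selection.

Cross hsFLP; FRT mutant/CyO virgins to the ovoD males. Give the larvae one to two hours at 37°C on two consecutive days, collect the straight-winged virgin daughters, and mate them to wild-type males to test maternal loss alone. Germ cells that retain ovoD fail to complete oogenesis, so the eggs come from mutant clones. Keep some unshocked sisters to confirm their sterility, and compare sog in closely staged embryos from both alleles and controls. Fluorescence sorting would only add labor here.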